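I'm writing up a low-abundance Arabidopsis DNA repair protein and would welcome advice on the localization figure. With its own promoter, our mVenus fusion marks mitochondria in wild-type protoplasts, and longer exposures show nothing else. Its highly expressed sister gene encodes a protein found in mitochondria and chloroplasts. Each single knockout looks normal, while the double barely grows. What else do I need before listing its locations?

Put that same fusion into the sister gene's knockout before calling your protein exclusively mitochondrial. Your genetics suggests redundancy, and a plentiful paralog can leave a second pool invisible despite longer exposures.

Verify the single knockout, then transfect its protoplasts side by side with wild type. This is your most informative comparison because the promoter is unchanged. As a second test, express your fusion from UBIQUITIN10 in wild type. Include the tagged sister protein as a chloroplast control, and set thresholds for each genotype using cells given only mitochondrial dye.

About a day later, use identical settings for both genotypes and expose for faint chloroplast signal. Check overlap with chlorophyll in individual optical slices, and tally the positive fraction in each preparation.

If both tests reveal chloroplast signal, list that location with its conditions, without inferring how much is there in wild type. Overexpression alone is less convincing. The effect is not widely tested, so look for your protein in wild-type chloroplast proteomics, and measure its transcript in the knockout to check for induction.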